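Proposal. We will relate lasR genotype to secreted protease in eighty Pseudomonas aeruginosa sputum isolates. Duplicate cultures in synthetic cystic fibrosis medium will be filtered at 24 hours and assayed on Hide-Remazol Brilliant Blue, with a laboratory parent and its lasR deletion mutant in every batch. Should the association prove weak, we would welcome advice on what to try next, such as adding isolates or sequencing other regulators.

Review. Both follow-ups assume that a normal reading means nothing has been lost. Yet your reading has several possible contributors, and one can hold it up when another fails. Pharmacologists meet this when cells with a weakened kinase grow at their usual rate, probably because a second kinase carries the load.

Dye release is your equivalent of growth, and proteases that do not need LasR might be carrying it, though nobody should treat that as demonstrated. Deficient isolates scored as normal would dilute the association, and you could spend months seeking regulatory changes to explain an activity that was never restored.

Change the substrate first. In this medium, hide powder can miss clinical lasR mutants that have lost two thirds or more of their casein and elastin degradation, while the laboratory controls pass. Reserve aliquots to be thawed once, and match them for harvest OD600. Test 30 µL on milk agar disks for 16 hours at 37°C, and 100 µL with 10 mg of Elastin-Congo Red for 6–18 hours. Set thresholds from controls that include clinical pairs, and classify blind to genotype. Better still, make these your primary assays from the outset.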